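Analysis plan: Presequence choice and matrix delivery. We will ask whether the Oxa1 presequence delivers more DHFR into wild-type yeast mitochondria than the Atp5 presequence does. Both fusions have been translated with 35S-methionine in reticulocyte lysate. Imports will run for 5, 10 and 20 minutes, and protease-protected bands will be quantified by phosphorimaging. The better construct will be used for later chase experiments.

Oxa1's presequence is strong and binds a lysate targeting factor, TOMM34, whereas Atp5's is weak. Routine precipitation and urea denaturation could therefore hide a real difference, helping Atp5 while hindering Oxa1, probably through factor loss.

The primary comparison will use untreated lysates added directly to prewarmed, energised mitochondria. We will divide protected mature signal by input, correcting for methionines removed on cleavage and checking controls without membrane potential. Denatured portions will be analysed separately, never pooled. For the chase, a construct will be denatured only if that raises its absolute protected signal.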